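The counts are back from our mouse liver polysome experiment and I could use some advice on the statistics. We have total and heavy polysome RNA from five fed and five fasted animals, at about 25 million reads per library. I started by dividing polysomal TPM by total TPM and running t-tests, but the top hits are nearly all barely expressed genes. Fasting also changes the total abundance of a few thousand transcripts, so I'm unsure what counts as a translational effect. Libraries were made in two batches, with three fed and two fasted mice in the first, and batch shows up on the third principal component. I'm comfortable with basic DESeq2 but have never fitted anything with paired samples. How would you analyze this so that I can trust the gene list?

Fit raw counts in DESeq2 and test the condition by fraction interaction, which asks whether polysomal RNA changes more or less than total RNA does. This also handles the low-count noise dominating your ratios.

1. Keep genes with roughly 20 or more counts in at least five total and five polysomal libraries.
2. Make mouse a ten-level factor and total the reference fraction. Add a numeric column, fastedPoly, equal to 1 for fasted polysomal libraries and 0 otherwise.
3. Use the design `~ mouse + fraction + fastedPoly`. Mouse handles pairing and absorbs both condition and batch, provided each animal's libraries were prepared together. Add batch only if pairs were split.
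4. Extract `results(dds, name="fastedPoly", alpha=0.05)`, then rank hits using `lfcShrink` with apeglm. Positive values mean greater polysome association on fasting.
5. Fit each fraction separately with `~ batch + condition` and plot the fold changes against each other. Hits changing mainly in polysomes are your strongest candidates, while those changing only in total RNA suggest buffering. Use anota2seq if you want that classification formally tested.

Plot the best hits mouse by mouse to check that they hold in both batches. Fasting lowers liver translation globally, which normalization removes, so without spike-ins your effects are relative to the typical gene. Ribosomal protein mRNAs make a good positive control and should lose polysome association.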